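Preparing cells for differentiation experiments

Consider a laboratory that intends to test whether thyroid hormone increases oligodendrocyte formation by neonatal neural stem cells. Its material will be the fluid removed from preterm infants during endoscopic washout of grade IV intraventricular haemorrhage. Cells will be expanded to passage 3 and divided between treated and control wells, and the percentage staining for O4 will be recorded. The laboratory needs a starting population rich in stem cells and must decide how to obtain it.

The starting population is largely settled in the operating theatre. Bloody cerebrospinal fluid aspirated ahead of irrigation produces cultures in which roughly two cells in three carry the stem cell marker CD133 at passage 3. The washout fluid is tempting for its volume, but yields nearer one in four, so choosing it sacrifices over half the purity before any hormone is added. Blending the two probably lowers purity as well. Have the surgeon reserve the initial aspirate in its own labelled syringe, expand it alone, and seed both treated and control wells from that culture.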